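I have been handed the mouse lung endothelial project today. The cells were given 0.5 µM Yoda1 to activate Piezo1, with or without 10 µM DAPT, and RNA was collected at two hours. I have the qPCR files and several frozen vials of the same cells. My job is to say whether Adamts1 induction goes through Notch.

My first thought is to credit Notch with whatever DAPT removes. But that assumes both groups got the same stimulus, and this dose can cut Yoda1-evoked calcium entry by roughly 30%. Losing a third of the induction would therefore settle nothing, even with cleavage blocked. Near-complete loss would be more persuasive. The evidence is thin and comes from human endothelium, so I need my own measurement.

I'll thaw cells, load fura-2 and reproduce the original doses and timing. I'll integrate the baseline-subtracted 340/380 ratio over a fixed window including the plateau, then subtract the matching Yoda1-free control. My fractional loss is 1 − (DAPT area / vehicle area). I can't deduct that from the RNA effect, since transcription may be nonlinear in calcium.

I also need a block that spares entry. I'll try the ADAM10 inhibitor GI254023X at 5 µM, plus Notch1 knockdown because both proteases have other substrates, checking calcium and cleavage for each. If they spare calcium and reduce induction, I'll call it Notch-dependent. If they block cleavage but leave induction intact, I'll suspect DAPT's calcium effect.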